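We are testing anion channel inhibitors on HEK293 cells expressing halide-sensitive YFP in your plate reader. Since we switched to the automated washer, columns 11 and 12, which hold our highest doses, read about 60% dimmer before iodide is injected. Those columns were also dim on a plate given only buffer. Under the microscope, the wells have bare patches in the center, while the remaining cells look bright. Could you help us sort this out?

The washer is most likely stripping cells from columns 11 and 12. Bare centers with bright surviving cells mean the reader is seeing fewer cells, and the buffer-only plate shows that your compounds aren't needed for the effect. The pins serving those wells are probably aspirating too low or dispensing too forcefully, perhaps because the plate or manifold isn't level.

To confirm, inspect and read a spare plate, wash it rotated 180 degrees, then read it in the normal orientation. If the damage moves to columns 1 and 2, it follows the washer. If the patches are there before washing, look at seeding and coating instead. Running aspiration alone on another plate, with gentle refilling by hand, will tell you which step does the damage.

Check that the plate sits flat and the correct plate definition is selected, then clean and prime the manifold, since partly blocked pins can produce hard jets. For a 96-well plate, raise the aspiration pins to leave about 30 to 50 µL and offset them toward the edge. Dispense against the wall at the lowest practical speed, and use two cycles if that clears the medium. Keep the final volume consistent, because it sets your compound and iodide concentrations. HEK293 cells lift easily, so poly-D-lysine coating and warm buffer containing calcium and magnesium will help. If losses continue, wash by hand until the washer is serviced.

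For existing data, subtract a cell-free blank and normalize each trace to its own pre-iodide baseline before fitting the initial quench rate. I would still repeat the top doses before reporting IC50 values, because damaged monolayers are noisier and can shed more cells on injection, mimicking quenching.

On the next plate, spread doses and vehicle controls across columns so that position can't masquerade as a drug effect. Include a few wells injected with iodide-free buffer to check that the injector isn't dislodging cells too.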